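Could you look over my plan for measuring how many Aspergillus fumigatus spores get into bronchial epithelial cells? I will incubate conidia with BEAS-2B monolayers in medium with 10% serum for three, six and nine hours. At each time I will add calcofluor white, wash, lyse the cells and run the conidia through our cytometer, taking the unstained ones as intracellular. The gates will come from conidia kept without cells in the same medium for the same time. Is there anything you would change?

I would change the readout. On BEAS-2B cells in serum, most conidia score as calcofluor-negative while still outside, so your plan will greatly overstate uptake. Your control matches time and medium but lacks the host cells, and it will not prevent this.

Measure where the conidia are instead. Stain them all with calcofluor before adding them. At each time, wash, fix, and label the host membranes with fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes. Collect confocal z-stacks through the full depth of the cells, since a spore on the surface can look enclosed in one plane. Score a conidium as internal only if it lies within the cell boundary in three dimensions. Report these as a percentage of cell-associated conidia, because washing removes much of the inoculum.

You may wonder why an external spore would be dim. The cells might arrest germination, leaving less wall carbohydrate to stain, or adhesion or partial engulfment might keep dye away. Neither explanation is proven, and scoring by position needs neither, so book the confocal for all three time points.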